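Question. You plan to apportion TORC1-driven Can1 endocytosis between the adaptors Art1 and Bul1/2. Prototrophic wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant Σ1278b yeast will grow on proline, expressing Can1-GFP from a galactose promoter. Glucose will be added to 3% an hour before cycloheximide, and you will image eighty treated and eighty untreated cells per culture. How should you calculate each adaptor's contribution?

Model answer. Newly made Can1 might be mistaken for internalised protein, but the hour in glucose shuts off expression and lets existing molecules reach the surface.

The weakness lies in equating a component's contribution with what is lost on removing it. That subtraction comes out too small whenever another process yields the same outcome. On cultured endothelial cells, for instance, two proteases clip annexin A2 to nearly the same size, so inhibiting either leaves a similar band and makes that enzyme seem idle.

Here internalised Can1 corresponds to the clipped band. In proline-grown cells, cycloheximide drives it inward even when all three adaptors are absent. Unlike the protease case, this has no known explanation. The calculation would understate the adaptors' roles, and invite the false conclusion that TORC1 does not act on Can1 through Bul1/2. No statistical treatment would repair that.

The cultures must therefore change first. Grow them at pH 6.1 on 10 mM ammonium sulfate, without the Can1 substrates arginine, lysine and histidine, which could make the response look Art1-dependent. Proline's low TORC1 baseline is unnecessary, because cycloheximide raises activity above the ammonium level. Treat with 50 µg/mL for three hours. For each cell, divide mean membrane intensity by mean internal intensity, then compare each strain's fall from its untreated ratio with the wild type's. Expect little change without Art1, and essentially no response without Bul1/2, and state that this result applies to ammonium medium.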